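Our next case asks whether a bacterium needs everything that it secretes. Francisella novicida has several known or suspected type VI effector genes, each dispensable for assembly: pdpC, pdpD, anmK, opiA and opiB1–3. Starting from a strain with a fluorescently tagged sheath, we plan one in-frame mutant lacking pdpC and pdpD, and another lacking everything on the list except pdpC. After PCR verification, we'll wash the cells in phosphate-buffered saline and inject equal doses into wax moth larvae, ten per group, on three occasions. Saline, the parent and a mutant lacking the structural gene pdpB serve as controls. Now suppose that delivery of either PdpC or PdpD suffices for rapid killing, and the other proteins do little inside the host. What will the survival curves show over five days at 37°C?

Genes that are individually dispensable for assembly could be needed collectively, so your larger deletion might weaken secretion itself. However, both mutants retain the structural genes and some cargo, and nothing here suggests that assembly requires a minimum effector load. Delivery would have to fall enough to delay phagosomal escape substantially, which seems unlikely. Your tagged sheath lets you check assembly directly.

The other question is whether five days gives attenuated bacteria time to catch up. With a rough doubling time of one to two hours, the parent could expand a millionfold in 20 to 40 hours. A modest delay from losing one redundant effector would barely shift its curve. A strain with severalfold slower net growth would lag by days, but could still reach a lethal burden, particularly from a high dose. Time to death will therefore tell you more than final survival.

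You should see two groups of infected curves. The mutant retaining only PdpC should track the parent, with most larvae dying within roughly two to three days, depending on dose. The mutant lacking pdpC and pdpD should resemble the pdpB control, with clearly delayed and possibly incomplete killing. Saline larvae should nearly all survive. Among the listed effectors, PdpC alone would then be enough for rapid killing.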